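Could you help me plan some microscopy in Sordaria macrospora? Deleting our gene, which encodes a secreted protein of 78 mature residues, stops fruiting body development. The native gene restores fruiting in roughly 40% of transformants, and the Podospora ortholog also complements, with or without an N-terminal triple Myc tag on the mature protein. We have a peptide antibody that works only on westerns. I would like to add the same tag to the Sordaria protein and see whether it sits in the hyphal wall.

First, preserve the tagged Podospora strain, because it may end up supplying your images. Its success does not establish that the Sordaria protein will accept triple Myc. Features that accommodate a tag can diverge while function is conserved, and your new fusion could enter the wall with no activity at all. Nobody can give you a reliable probability, so run a pilot.

Transform three native designs together: your intended one, a single Myc and a C-terminal fusion. Take six transformants each, since ln(0.05)/ln(1 − 0.4) rounds up to six. That gives a fully active design a 95% chance of yielding a rescuer.

Count fruiting bodies beside wild type, the deletion, the untagged complement and the tagged Podospora strain. Blot for secretion and size, and abandon designs that repeatedly give intact secreted protein but no fruiting.

Should all three fail, present the Podospora fusion explicitly as a surrogate. Either way, use your antibody on wall, medium and intracellular fractions of wild type, with fraction markers and a lysis control, to see whether the native protein agrees.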